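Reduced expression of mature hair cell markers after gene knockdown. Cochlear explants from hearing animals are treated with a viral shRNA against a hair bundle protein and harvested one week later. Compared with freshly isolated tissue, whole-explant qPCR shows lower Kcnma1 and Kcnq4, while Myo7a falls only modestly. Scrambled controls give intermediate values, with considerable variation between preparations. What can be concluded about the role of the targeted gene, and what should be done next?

Nothing can yet be concluded about the targeted gene. Culture itself is the likeliest explanation, and the scrambled controls already show this decline.

- Surviving inner hair cells can regress while retaining Myo7a. Millimolar calcium in ordinary medium closes most resting transducer channels, removing a depolarising current that maintains maturity. Apical gerbil cells lose BK current within a week, although transcript changes need checking.
- Hair cell loss would lower all three transcripts. Kcnq4 is especially sensitive to loss of outer hair cells, which often die within a day or two.
- The extra fall with shRNA could reflect preparation variability, vector toxicity or a real effect, possibly an indirect one through reduced transduction. Only the comparison with scrambled controls tests this.

First, fix untreated explants at days 0, 1, 3 and 7, stain for myosin VIIa, BK and KCNQ4, and count hair cells at matched positions. Missing cells indicate death, whereas retained cells with weak channel staining suggest altered expression.

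If survival is adequate, compare targeting and scrambled virus in paired ears at equal titre, starting with about six animals. Try buffering free calcium to about 40 µM with HEDTA to preserve more BK. Confirm knockdown in transduced hair cells, check transduction with FM1-43, measure markers per cell by RNAscope, and repeat with a second shRNA.

If survival is poor, as is likely in mice, inject AAV in vivo or use an inducible knockout, then analyse fresh tissue after two to four weeks. Neonatal explants last a week, but suit questions about bundle development.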